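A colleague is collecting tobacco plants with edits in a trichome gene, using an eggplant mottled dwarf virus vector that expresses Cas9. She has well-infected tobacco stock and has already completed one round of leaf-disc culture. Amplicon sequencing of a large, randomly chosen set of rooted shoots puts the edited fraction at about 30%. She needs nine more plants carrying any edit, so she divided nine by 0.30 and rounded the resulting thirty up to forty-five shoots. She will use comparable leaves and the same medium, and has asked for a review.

Her calculation is sound, and she should proceed with forty-five shoots.

Forecasts of this kind go wrong when the percentage comes from infected leaves before culture. Regeneration seems to favor cells that escaped infection, so the fraction of edited tobacco plants tends to be only about half the leaf indel frequency. Someone starting from a leaf measurement should halve it before calculating how many shoots to grow.

Her figure, however, comes from rooted shoots. They have already passed through regeneration, so any disadvantage suffered by infected cells is included in the 30%. Halving it would count the same loss twice and needlessly double the culture work. Random sampling and unchanged conditions make it a reasonable estimate for the next round. Delivery needs no revision either, because she already has well-infected tobacco.

Thirty shoots should supply nine edited plants on average, while forty-five should supply thirteen or fourteen, which leaves a useful allowance for chance. As usual, she should genotype each target copy, test for virus by RT-PCR, and confirm that the edits are inherited after selfing.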